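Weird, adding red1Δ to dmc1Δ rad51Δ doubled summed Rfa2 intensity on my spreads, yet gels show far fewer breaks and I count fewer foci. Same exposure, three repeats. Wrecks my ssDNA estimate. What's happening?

My first suspect is RPA clumps inflating the sum. In dmc1Δ rad51Δ spreads, large Rfa2 clumps in DAPI-poor regions become more common as Red1 falls. They also form in rad50S, which can't resect its breaks, so they don't report resection. You may really have longer tracts too, but with a third as many breaks, doubling the total needs six times the signal per break. I'd consider these causes in order.

1. The sum includes clumps, or haze over larger spread areas. Background subtraction won't remove clumps, so mask them by large area and low DAPI, leaving holes in the chromatin mask unfilled. Set cutoffs on rad50S with and without Red1. Keep the clump-bearing nuclei, subtract local background and measure within chromosomal foci and tracks only.

2. The remaining breaks are hyper-resected, as is usual without Red1. Expect fewer but much brighter foci. Long tracts also destroy restriction sites and smear the bands, so your gels may undercount breaks. Measure ssDNA by restriction-protection qPCR at roughly 1, 3, 5 and 10 kb from a hotspot that is still active in red1Δ.

3. You are comparing different stages. The double mutant arrests, while the triple lacks Mek1 signalling and enters the divisions with broken chromosomes, which can change both resection and RPA loading. Check DAPI and spindles, then compare at 3 to 4 h or put ndt80Δ in both strains.

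4. Rfa2 signal on chromosomes isn't proportional to ssDNA. The many tracts in the double mutant may exhaust the RPA pool, and antibody access or retention during spreading may differ between strains. Suspect this if the excess survives masking but qPCR shows no extra resection, and check Rfa2 levels by western.

Start with the images you already have, plotting intensity per focus and nuclear area, and checking for saturation. Clumps may not explain the whole doubling, so score their frequency and share of the signal in each strain. Generally brighter foci on chromatin favour longer tracts. Then run the qPCR in the ndt80Δ pair. If distal ssDNA is still higher relative to the nearest site, Red1 is restraining resection independently of arrest, which would be a result worth having.

Even masked intensity isn't a validated resection measure, so report Rfa2 as RPA signal and base the ssDNA estimate on the DNA assay, with S1-seq as the fallback if one hotspot is too weak.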